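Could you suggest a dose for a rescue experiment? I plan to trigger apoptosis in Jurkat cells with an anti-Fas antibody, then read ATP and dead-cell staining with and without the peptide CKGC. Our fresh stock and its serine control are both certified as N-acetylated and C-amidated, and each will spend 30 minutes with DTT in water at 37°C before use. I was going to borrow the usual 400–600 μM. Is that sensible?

Match the certificate to the form for which that dose was established. Yours matches, since it lists a cap at each end.

Borrowing this range becomes risky when someone orders CKGC by sequence alone. That usually yields peptide with free ends, which is reported to damage cells severely and needs its own toxicity plate before any rescue attempt. You have the capped peptide, the DTT step and a Fas challenge in Jurkat cells, so you are working under the conditions in which it protects.

Expect protection to begin near 400 μM, with ATP at 600 μM staying close to that of unchallenged cells. Keep the pretreatment, because without it you get only a modest drop in dead-cell staining and ATP is not preserved.

Set up unchallenged cells, antibody with vehicle, antibody with CKGC, and antibody with the serine control, which does not protect. Give every well the same final DTT concentration. Then go ahead at 400 and 600 μM, as you intended.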